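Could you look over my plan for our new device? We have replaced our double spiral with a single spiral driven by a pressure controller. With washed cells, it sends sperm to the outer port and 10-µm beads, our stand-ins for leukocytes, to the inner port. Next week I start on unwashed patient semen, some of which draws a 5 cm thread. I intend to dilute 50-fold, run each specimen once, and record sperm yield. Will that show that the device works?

Good yields arise because sperm keep focusing normally even when viscous semen pushes most large beads into the same port. Gel that survives dilution is the suspected cause. Your yield could therefore look excellent with hardly any separation.

Add fluorescent 10-µm beads to a diluted test portion, keep your established flow rate, and plan four passes, feeding back only the outer output. Expect one or two to be spent conditioning the fluid before purification begins. Support comes from just one geometry, so measure bead carryover each time and image whether the stream returns inward in yours.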